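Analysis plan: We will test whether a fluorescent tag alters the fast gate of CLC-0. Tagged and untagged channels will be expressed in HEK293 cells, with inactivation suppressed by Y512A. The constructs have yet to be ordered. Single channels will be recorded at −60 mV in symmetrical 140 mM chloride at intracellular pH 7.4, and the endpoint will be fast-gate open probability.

We will order C212S instead. In oocyte patches under these conditions, Y512A often shuts both pores, sometimes briefly enough to pass for fast gating, so deleting only conspicuous gaps can understate open probability. Those brief events are probably slow gating, though an additional closed state in each pore may contribute. We will look for them in our HEK293 closed-time histograms and confirm that fast closures average about 10 ms. As a working rule for both constructs, we will discard zero-current events exceeding 50 ms, then halve the mean number of open pores over the retained time.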